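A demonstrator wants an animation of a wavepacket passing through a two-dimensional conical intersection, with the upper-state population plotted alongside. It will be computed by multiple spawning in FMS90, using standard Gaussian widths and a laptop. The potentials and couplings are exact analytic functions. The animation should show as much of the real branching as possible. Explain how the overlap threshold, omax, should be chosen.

Model answer. Electronic-structure error, normally the first concern, does not arise because the potentials and couplings are exact.

The difficulty is that a single cutoff governs two acceptance checks that pull against each other. Wherever candidates must score above a value on one measure and below it on another, pushing that value towards either extreme makes one check very hard to pass. There is no direction in which the selection simply becomes more complete.

In this case the candidates are the spawned functions that receive population on the lower state. Choosing a high omax to obtain more branches can remove useful ones, so students would see a packet lingering upstairs for a purely numerical reason.

FMS90 requires parent-child overlap greater than omax at the spawning point. It then propagates the child back to the start of spawning mode and requires overlap less than omax with existing functions. Near 0.9 the first check discards useful children, and near 0.1 the second does. The demonstrator should use about 0.5, confirm with the same initial conditions that 0.4 and 0.6 give similar population curves, and animate the run from that empirically recommended range.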